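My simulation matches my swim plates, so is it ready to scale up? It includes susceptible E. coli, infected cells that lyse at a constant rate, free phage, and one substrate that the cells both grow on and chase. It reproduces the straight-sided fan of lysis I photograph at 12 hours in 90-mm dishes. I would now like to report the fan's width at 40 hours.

That match cannot validate the forecast, because your dish and your equations can hide the same event. Lysis leaves attractant unused, which gradually steers the flanks into the fan. They can merge well beyond your dish's rim, after which a confined infection moves along with them.

Make two repairs first. Constant-rate lysis implies exponential latent periods, which can keep the edges diverging. Replace it with a chain of about 1/CV² infected stages, where CV is the latent period's standard deviation divided by its mean. A CV of 0.2 calls for 25 stages. Next, split your substrate into a growth nutrient and an attractant, since combining them can artificially straighten the boundaries.

Refit chemotactic responsiveness and bacterial diffusion to your front speed. Then test the forecast by starting near the corner of a 24-cm plate under mineral oil and photographing it for roughly 48 hours. Trace the front from differences between successive images. Stable transport is not guaranteed, so report it only if the gap settles at a constant width and infection advances as fast as the front.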